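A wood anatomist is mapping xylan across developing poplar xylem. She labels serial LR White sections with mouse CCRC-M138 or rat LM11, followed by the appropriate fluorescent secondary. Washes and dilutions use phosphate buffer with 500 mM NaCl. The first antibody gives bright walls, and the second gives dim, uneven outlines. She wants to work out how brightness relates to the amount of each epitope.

Primary antibody must bind, survive washing and then be detected. Approximately,

specific signal = accessible epitopes × fraction occupied × fraction retained × detection efficiency.

Brightness thus tracks epitopes only when the other factors hold steady. LM and JIM antibodies can label inconsistently in 500 mM NaCl, probably because salt weakens binding. Poor retention, scarce epitope and a bad secondary all shrink the same product. CCRC-M138 has its own factors, so its brightness cannot distinguish them.

Retention depends on every liquid that follows the primary. Therefore, wash LM11 slides and dilute their secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl (5.84 g/L). Keep separate CCRC slides at 500 mM (29.2 g/L).

This working value comes from one laboratory's Arabidopsis experience, so test it in poplar. Label replicate adjacent sections at both concentrations, changing nothing else, with positive tissue and no-primary controls in each. Recovered specific signal implicates salt and calls for remapping. Positive tissue dim in both implicates the antibodies. Bright positive tissue beside dim poplar at 100 mM indicates few accessible epitopes, though xylan itself may be plentiful.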